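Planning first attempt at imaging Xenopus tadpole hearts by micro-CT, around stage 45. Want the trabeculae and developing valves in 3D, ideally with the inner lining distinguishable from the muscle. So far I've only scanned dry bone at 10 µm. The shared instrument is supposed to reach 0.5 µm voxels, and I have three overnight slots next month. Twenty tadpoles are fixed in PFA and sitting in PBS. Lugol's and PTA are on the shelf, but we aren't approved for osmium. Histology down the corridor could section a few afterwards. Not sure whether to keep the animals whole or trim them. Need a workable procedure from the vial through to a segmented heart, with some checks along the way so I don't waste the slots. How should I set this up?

I'd trim them, stain with PTA and aim for 0.5 to 0.6 µm. Trabeculae and valve cushions are realistic, and the thin endocardium may be too.

1. Take six through 30%, 50% and 70% ethanol, an hour each. Remove the tail and gut coil, leaving the chest intact.
2. Rock in 0.3% PTA in 70% ethanol for three to five days, refreshing once.
3. Rinse in PBS and embed in just-melted cocoa butter in a 4 mm straw, without bubbles. It prevents drying and gives a smooth background for thresholding. A sealed, narrow pipette tip of 70% ethanol is the fallback.
4. Wrap in a few layers of reflective Mylar, since radiant heat can blur and deform single-cell layers. Check rotation clearance and let it settle for several hours.
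5. Ask for a short daytime preview. A dark centre needs longer staining. If PTA stalls, try dilute buffered Lugol's overnight on spares.
6. Use night one to compare specimens, starting at 1 µm, 40 to 60 kV, minimal filtration and 2,000 projections. Compare images at the same angle before and after for movement.
7. Scan the best on night two, at 0.5 µm if the heart fits and stays still. Keep night three for repeats, or check Mylar's uncertain benefit by rescanning unwrapped.
8. Segment in 3D Slicer by thresholding and seeded growing, correcting the cushions and trapped blood by hand.
9. Section two scanned animals to check your labels, especially the endocardium.

If the hearts are collapsed or packed with blood, fix a fresh batch after anaesthesia and relaxation in potassium chloride.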